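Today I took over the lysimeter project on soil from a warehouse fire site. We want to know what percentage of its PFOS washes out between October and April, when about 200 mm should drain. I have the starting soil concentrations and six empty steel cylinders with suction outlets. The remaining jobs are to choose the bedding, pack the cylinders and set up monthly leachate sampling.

Ordinarily I would put down 3 cm of washed sand and treat it as inert. Once drained, though, it contains air-water interfaces that could retain much of this winter's PFOS release.

Breakthrough takes a drainage depth of D = L(θ + KA), with L the bed thickness. Assuming water content θ = 0.07, interfacial area A = 43 cm⁻¹ and partition coefficient K = 0.15 cm, I lose about 65 mm per centimetre. Three centimetres would take nearly all 200 mm, whereas I can tolerate about a tenth of that. The constants are poorly established, but varying K over 0.03–0.6 cm still gives roughly 40–800 mm.

So I will pack moist soil, without flooding it, straight onto fine stainless mesh over a perforated plate. That choice rests on mechanism alone, and I will check it by comparing PFOS and bromide arrival through a spare base at a slow, unsaturated drip. Saturated recovery would give false reassurance. In April I will extract the supports with their retained water and add them to the soil and leachate balance.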